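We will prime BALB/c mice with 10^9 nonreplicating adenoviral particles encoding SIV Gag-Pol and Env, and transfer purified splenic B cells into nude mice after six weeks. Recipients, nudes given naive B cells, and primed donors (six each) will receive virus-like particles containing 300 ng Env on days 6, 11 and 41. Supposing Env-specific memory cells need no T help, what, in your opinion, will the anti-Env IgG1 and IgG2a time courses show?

The first consideration is whether enough cells and antigen meet. A transfer of roughly ten million B cells, with Env-specific memory at perhaps one in 10,000 to 100,000, supplies 100 to 1,000 cells, of which a fraction engraft. Several days of division can turn these into thousands of plasma cells, each secreting roughly a nanogram daily, enough for an ELISA. The 300 ng dose represents roughly 10^12 Env molecules, so it is ample in number and is displayed in multivalent form.

The vector could conceivably leave donor B cells nonspecifically activated, allowing a new response to pass for recall. That state would have to last through six weeks and a transfer, whereas innate activation by a nonreplicating vector subsides over days to a week or two. It would also have to produce rapid, substantial switching from rare naive precursors without T help. This is unlikely.

Transferred plasma cells or contaminating T cells could also contribute. B cell purification leaves few of either. Plasma cells would give antibody independently of the boosts, which a bleed before day 6 would reveal. Even 1% T cell contamination would mean only roughly tens of Env-specific helpers before engraftment losses, so it merits a purity check but is unlikely to drive a prompt response.

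Under the stated assumption, memory cell recipients should start near background and show both IgG1 and IgG2a rising within about a week of the day 6 injection. The day 11 dose will merge into that rise, with a plateau around the third or fourth week. Since IgG has a half-life of roughly a week, titers may sag before holding or rising again after day 41. Nudes given naive B cells should remain at or near background for both subclasses. Primed donors should start with substantial titers and boost to the highest levels, having retained their plasma cells, full memory pool and T cells.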